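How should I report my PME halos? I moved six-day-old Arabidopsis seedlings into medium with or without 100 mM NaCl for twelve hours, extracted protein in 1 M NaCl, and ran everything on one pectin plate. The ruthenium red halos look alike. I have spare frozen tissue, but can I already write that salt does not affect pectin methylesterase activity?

Not yet. Salt seems to stimulate PME that is already present, and your plate gave both samples the same ionic conditions, so matching halos are expected. Your buffer also salted the controls.

Re-extract in 500 mM KCl. Run each of three or more independent extracts on gels poured with and without 100 mM NaCl, matching protein and buffer volume, and look for larger halos with salt. Then dot-blot wall pectin from both seedling groups with 2F4, which detects de-esterified stretches. More signal in treated seedlings would support, though not prove, activation in the plant.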